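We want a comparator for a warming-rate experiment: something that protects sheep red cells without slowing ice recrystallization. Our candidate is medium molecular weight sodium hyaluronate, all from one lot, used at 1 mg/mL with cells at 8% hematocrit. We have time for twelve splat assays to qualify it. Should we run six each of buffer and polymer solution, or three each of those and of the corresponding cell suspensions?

Batch differences in chain length would ordinarily be a worry, but your single lot removes them. The choice turns on whether a material certified in one setting keeps its properties in another. Something inert by itself may become active in company, and a test that omits the company cannot reveal this.

Here you would certify the polymer in buffer and rely on it among red cells. At your concentration it looks much like buffer alone, whereas with sheep cells at about 8% hematocrit it makes grains roughly two-fifths smaller. The evidence is limited and the cause uncertain, but your first design could approve a comparator with the very activity it is supposed to lack. You would then treat all its protection as independent of recrystallization.

Take the second design, because inactivity without cells doesn't establish inactivity with them. Prepare three independent samples each of buffer, polymer, washed cells, and polymer plus washed cells, matching the hematocrit. Anneal for 20 minutes at −8 °C, and compare each polymer group with its own polymer-free control. If polymer plus cells gives clearly smaller grains than cells alone, choose another comparator and qualify it the same way.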